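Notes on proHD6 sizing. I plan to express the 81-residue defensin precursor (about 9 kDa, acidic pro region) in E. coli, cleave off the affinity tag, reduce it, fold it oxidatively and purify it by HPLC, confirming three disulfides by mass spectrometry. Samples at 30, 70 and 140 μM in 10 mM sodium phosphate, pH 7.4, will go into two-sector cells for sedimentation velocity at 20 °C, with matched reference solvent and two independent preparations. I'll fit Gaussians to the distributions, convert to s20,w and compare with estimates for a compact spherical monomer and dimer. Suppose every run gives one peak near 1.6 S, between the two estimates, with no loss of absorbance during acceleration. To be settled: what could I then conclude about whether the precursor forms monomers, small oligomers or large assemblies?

The sedimentation coefficient rises with mass and falls with friction, so an extended molecule sediments more slowly than a sphere of equal mass. Large assemblies would either form a fast boundary or pellet during acceleration and take absorbance with them.

Could the phosphate be setting the result? Conversion to s20,w removes its density and viscosity effects. Its ionic strength, roughly 25 mM, is well above the millimolar or so of counterions the peptide brings, so charge drag should be small. Hiding large assemblies would take a strong effect on association, and there is no particular reason to expect one from this dilute, neutral buffer.

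I could conclude that the precursor stays small at 30–140 μM under these conditions, with no detectable large assemblies. A value of 1.6 S between the two estimates fits an extended dimer, plausible with a flexible pro region, or rapid monomer–dimer exchange. A peak that holds its position across the nearly fivefold concentration range favours the dimer, although exact stoichiometry would need a mass from sedimentation equilibrium.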